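A little silicone oil around a tiny hole can make a lipid-polymer membrane leak current, I read today, although pure lipid seals happily on it. Residual oil possibly upsets the seal. With hexadecane alone both work, so blaming the polymer would be a mistake.

I also read that peptides carrying more charges than basic residues can need about half the usual collision energy in a mass spectrometer, probably because a spare proton eases breakage. At the default they give weak fragments. Both accounts describe a good candidate let down by a standard setting.

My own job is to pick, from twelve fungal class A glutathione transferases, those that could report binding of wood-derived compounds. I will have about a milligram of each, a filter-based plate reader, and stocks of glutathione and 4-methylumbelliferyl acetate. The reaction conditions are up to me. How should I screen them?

I would be tempted to make one master mix, but twelve proteins need not share an optimum, and those furthest from my choice would lose. Glutathione is my silicone oil or collision energy. Including it everywhere could shorten my list for no good reason. I need to try more than one setting, as with the peptides, since one condition won't show every isoform at its best.

The particular fact about this class is that its members can cleave the ester slowly without glutathione, and that adding it hastens some while making others undetectable. I will therefore make two mixes at pH 8.0, both with 200 µM ester and only one with 5 mM glutathione. Each gets its own enzyme-free blank. I will read 2 µM enzyme for an hour, score the mixes separately, and keep anything active in either. The wood compounds will then be tested as inhibitors in the glutathione-free mix.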